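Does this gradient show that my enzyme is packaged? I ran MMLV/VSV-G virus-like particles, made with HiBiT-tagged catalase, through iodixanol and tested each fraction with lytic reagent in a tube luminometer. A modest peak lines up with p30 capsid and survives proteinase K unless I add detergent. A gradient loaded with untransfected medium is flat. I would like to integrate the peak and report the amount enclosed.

You could end up reporting the particles' own signal as enclosed catalase. MMLV/VSV-G particles lacking HiBiT can register in the lytic assay, and that background would travel with capsid. Its source is unsettled, but if internal proteins cause it, it would also resist protease until detergent is added. Your flat gradient had no such particles to show this.

Repeat the experiment with about three separate preparations containing untagged catalase, taking them through the same concentration, gradient and digestion as the tagged sample. Measure p30 in the peak fractions. Read those fractions straight and diluted ten and a hundred times, in one session with identical timing, including buffer and standards.

For buffer-subtracted values in the linear range, compute S = T − U × (Pt/Pu), where T is tagged signal, U is untagged signal, and Pt/Pu is their ratio of particle inputs. Quantify protected catalase only if S after digestion clears three standard deviations of the equally treated untagged preparations at matching input. Back up a small excess by immunoblotting. Anything less is undetected above particle background.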